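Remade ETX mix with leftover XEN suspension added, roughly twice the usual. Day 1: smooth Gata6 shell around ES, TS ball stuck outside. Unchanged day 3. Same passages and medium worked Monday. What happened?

The extra XEN is the likeliest cause. XEN binds ES more strongly than TS does, so TS gets its contact only while XEN is too scarce to cover the ES cluster. About five XEN cells per microwell leave room, whereas about ten can enclose it and shut TS out. Monday's success makes the lines and medium unlikely culprits, and since sorting largely ends within 24 hours, I wouldn't expect this batch to rearrange.

Remake it at Monday's ratio with freshly dissociated, counted cells, mixing all three just before seeding and spinning them down together. For reference, a typical input is about 6 ES, 16 TS and 4 to 5 XEN cells per microwell.

The dose effect may not hold for every line, and the other possibility is the age of the suspensions. Leftover XEN can clump while standing, and TS cells that waited during the remake may have formed their own balls before seeding. To separate dose from handling, run fresh XEN at the usual and double amounts, plus a usual dose left standing as long as the leftovers were. You should know by day 1 or 2, when good structures have ES and TS directly touching. Partial XEN coverage of just the ES side is normal on day 1, and it should spread around both by day 3.

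If the shell still closes early at the normal dose, halve the XEN, or let ES and TS aggregate for several hours before adding it, rechecking the dose for that timing. Before discarding this plate, check for the occasional correctly joined structure.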